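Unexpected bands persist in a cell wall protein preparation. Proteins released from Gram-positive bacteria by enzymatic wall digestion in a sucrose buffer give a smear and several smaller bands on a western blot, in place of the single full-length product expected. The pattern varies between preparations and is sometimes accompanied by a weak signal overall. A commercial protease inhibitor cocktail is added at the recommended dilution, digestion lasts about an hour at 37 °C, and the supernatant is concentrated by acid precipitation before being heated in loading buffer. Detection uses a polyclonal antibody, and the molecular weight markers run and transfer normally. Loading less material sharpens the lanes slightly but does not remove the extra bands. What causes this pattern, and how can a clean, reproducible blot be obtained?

Proteolysis during digestion is the likeliest cause, since cocktails often miss bacterial proteases and many omit EDTA. Sample the digest at 5, 15, 30 and 60 minutes straight into hot loading buffer, and compare with precipitated material. Then address these causes in order:

1. Smaller bands that increase with time indicate proteolysis. Wash the cells cold, digest for 10 to 20 minutes with more enzyme of high purity, and add fresh 1 mM PMSF and 10 µM E-64. Include 5 mM EDTA, but with zinc-dependent lysostaphin add it only afterwards.
2. A smear or ladder above the full-length band suggests attached peptidoglycan. Digest the released material further with mutanolysin, or lysostaphin for staphylococci.
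3. Smearing or signal loss only after precipitation indicates residual acid or poor dissolution. Wash twice with cold acetone, avoid overdrying, neutralise any yellow sample with Tris and heat at 70 °C for ten minutes. Digesting in a smaller volume can avoid precipitation altogether.
4. Bands also present in a knockout or with preimmune serum are nonspecific. Affinity purify the antibody, and in S. aureus block protein A with human IgG or use a spa mutant.

Fragments already present at five minutes probably formed during growth, so harvest in early exponential phase or use a protease-deficient strain.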